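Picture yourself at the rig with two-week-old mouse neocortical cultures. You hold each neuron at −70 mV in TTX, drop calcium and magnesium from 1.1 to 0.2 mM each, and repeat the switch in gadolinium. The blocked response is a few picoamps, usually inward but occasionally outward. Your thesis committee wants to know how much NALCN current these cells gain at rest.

You may be tempted to say almost none. But low divalents can also recruit a voltage-dependent outward current, and gadolinium blocks both. They partly cancel at rest, perhaps hiding two thirds of NALCN, however many cells you patch.

So go where that outward current appears minimal. In 1 µM TTX, apply 50 ms steps from −100 to −50 mV in 10 mV increments, without leak subtraction, and average the final 5 ms. Take low minus normal divalents, then subtract the same difference in 10 µM gadolinium. Call that D(V).

NALCN reverses near 0 mV, so a much more negative reversal signals contamination. Do look, because the evidence for this outward current comes from one preparation. If D(V)/V levels off at the most negative steps, report 0.7 × D(−100) alongside your measured D(−70). Otherwise, step lower and call the answer unresolved.

Is that estimate a ceiling? No. Scaling assumes constant conductance, yet NALCN in cell lines can lose conductance with hyperpolarization, which could leave you nearly threefold low. Other gadolinium-sensitive currents could push you high.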